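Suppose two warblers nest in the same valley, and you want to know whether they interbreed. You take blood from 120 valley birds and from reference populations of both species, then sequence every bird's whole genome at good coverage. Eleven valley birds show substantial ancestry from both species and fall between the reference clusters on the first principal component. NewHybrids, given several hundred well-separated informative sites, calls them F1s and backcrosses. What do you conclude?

You conclude that they interbreed. Had those calls come from ten or so microsatellites, you would question whether the hybrids existed, because chance matches in allele length at a few loci can make about that many pure birds look mixed. But you sequenced whole genomes, and across so many loci those accidents average out. So proceed normally. Assign each bird to its supported class, report eleven out of 120 with a binomial confidence interval, and go on to ask how far the gene flow extends beyond the valley.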